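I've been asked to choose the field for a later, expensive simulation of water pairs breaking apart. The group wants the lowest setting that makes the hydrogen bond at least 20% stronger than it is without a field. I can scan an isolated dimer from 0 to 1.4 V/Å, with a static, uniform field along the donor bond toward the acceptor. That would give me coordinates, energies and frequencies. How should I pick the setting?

A water dimer gains binding above about 0.5 V/Å while its hydrogen-bond length barely moves. If I waited for contraction, I could reject the entire scan, so my criterion has to be an energy.

I need a matching monomer at every setting, optimized with its dipole along that field. Then D(F) = 2E_monomer(F) − E_dimer(F), and the requirement becomes D(F)/D(0) ≥ 1.20. Recycling the zero-field monomer would add the molecules' own field stabilization to D and lead me to choose too weak a field.

The donor's red shift could also tempt me to stop early, since it appears near 0.5 V/Å before binding has changed much. I'll subtract the lone molecule's shift and use the remainder only as corroboration.

At zero and my candidate field, I'll also get the interaction energy, freezing same-field monomers in their dimer shapes and orientations. If its trend differs, I'll pass on both energies, but breaking apart concerns overall stability, so D governs the choice.

I'll recommend the lowest field where the ratio reaches 1.20. If none does, I'll tell the group that this range cannot meet their target.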